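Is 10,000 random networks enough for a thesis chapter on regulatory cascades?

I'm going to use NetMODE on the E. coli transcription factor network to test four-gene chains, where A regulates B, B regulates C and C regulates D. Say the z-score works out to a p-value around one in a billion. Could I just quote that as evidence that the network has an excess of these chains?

Each switched network is built from the previous one, so your 10,000 samples are correlated. That probably explains a known problem with this network and program: separate runs can give a subgraph visibly different histograms and extrapolated p-values many orders of magnitude apart. Don't presume your chain is either affected or exempt.

Use four seeds with 10,000 networks each, preserving incoming, outgoing and bidirectional degrees, and keep all the per-network counts. Check whether the histograms, means, standard deviations and verdicts match. If not, try heavier switching between samples first. Continued disagreement means significance is unresolved.

Also pin down what "excess" refers to in your output. The number of chains and their concentration, meaning their fraction of all connected four-node subgraphs, can move in opposite directions. Test both.

Leave out the one in a billion, which assumes a normal tail far beyond your resolution of roughly 0.0001. In the chapter, give the proportion of random networks that match or exceed yours, as a four-run range labeled "count" and another labeled "concentration."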